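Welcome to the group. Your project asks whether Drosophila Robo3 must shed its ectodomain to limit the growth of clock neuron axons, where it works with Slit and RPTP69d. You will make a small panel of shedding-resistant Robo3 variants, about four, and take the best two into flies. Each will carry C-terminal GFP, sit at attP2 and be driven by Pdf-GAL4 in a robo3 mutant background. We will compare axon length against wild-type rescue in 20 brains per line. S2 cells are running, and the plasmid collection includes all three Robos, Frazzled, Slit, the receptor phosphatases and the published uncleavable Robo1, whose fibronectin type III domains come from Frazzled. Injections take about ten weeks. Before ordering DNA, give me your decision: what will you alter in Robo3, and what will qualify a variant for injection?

The obvious design copies uncleavable Robo1 by replacing the fibronectin type III domains with those of Frazzled. Slit binding is unlikely to be the obstacle, since it depends on the first immunoglobulin domain, which would remain. The shared GFP tag, driver and landing site should not distinguish variants from wild type either, although altered folding could still reduce surface delivery.

RPTP69d is harder to dismiss. Robo3 works with it in these axons, and nothing stated shows that their association is independent of the region being replaced. A large swap therefore risks removing a coreceptor contact along with cleavage. Overgrown axons would then appear to show that shedding is required, even if the real defect were loss of RPTP69d cooperation. The Robo1 construct cannot settle this, and neither can more brains. Smaller changes reduce that risk, and the stalk beside the membrane is the sensible target because sheddases commonly cut there. However, they often tolerate point substitutions, and the Robo3 site is not given, so resistance must be measured. With cells and plasmids available, testing costs little against ten weeks of injections.

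The panel should therefore contain two different short deletions between the last fibronectin domain and the transmembrane helix, one length-preserving replacement of that stalk, and the Frazzled swap as a fallback. Resistance should mean strongly reduced ectodomain release from S2 cells, with and without Slit, relative to detectable wild-type shedding, using an extracellular tag on the test constructs. A resistant variant qualifies only if it also retains near wild-type surface presentation, including Slit binding on intact cells, and near wild-type association with RPTP69d by co-immunoprecipitation at matched expression. The best two that pass should be injected, favoring the smallest changes, and none that fails should go forward. Confidence is high in these criteria, but only moderate that the first panel will yield two qualifying variants.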